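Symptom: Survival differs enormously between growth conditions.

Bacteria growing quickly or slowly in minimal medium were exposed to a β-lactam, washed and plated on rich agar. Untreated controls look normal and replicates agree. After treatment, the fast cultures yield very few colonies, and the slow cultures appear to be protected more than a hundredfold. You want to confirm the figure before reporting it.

Possible cause: Plating may be killing injured survivors, mainly those from fast cultures. Their counts can fall short by a factor of tens while slow cultures count accurately. Untreated controls lack the wall damage, and replicates repeat the bias, so neither exposes it.

Remedy: Obtain a most probable number (MPN) in each culture's own treatment medium, minus antibiotic.

1. Wash the cells and resuspend them to their starting volume in that medium.
2. Use it for three or more tenfold dilution series, extending beyond the last growth.
3. Keep wells at the growth temperature, without drying, until the positives stop increasing. Allow lag plus about 28 doublings.
4. Consult an MPN table and divide by the pretreatment MPN.

Verification: Plate the same suspensions. For each condition, MPN divided by colony count should start near one, and a clear increase after treatment reveals plating losses. Three wells per dilution leave about fivefold uncertainty either way, so add wells and cultures for smaller effects. Few strains have been examined, so check yours.

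If only plate data exist, report colony-forming recovery and warn that the difference in killing may be much smaller.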